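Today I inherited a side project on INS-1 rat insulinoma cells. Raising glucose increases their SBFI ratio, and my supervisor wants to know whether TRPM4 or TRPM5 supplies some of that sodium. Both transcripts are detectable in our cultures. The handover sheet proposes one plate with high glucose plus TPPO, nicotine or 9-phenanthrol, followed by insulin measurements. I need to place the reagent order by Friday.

I will order siRNAs, because that plate could mislead me in either direction. In HGT-1 cells, 500 μM TPPO alone gives about the same SBFI rise as 3 mM caffeine, and both together give about twice that, although caffeine's response largely requires TRPM5. Nicotine pulls their baseline down. I cannot assume INS-1 cells do likewise, but 9-phenanthrol's overlap with SBFI will follow me into any line.

I will knock down each channel separately, confirm by qPCR, and carry mock and non-targeting groups. Each gets basal and high glucose, with six wells per condition on at least four independent occasions. My response is R(high)/R(basal) − 1, using the 340/380 ratio. Inhibition is 1 − response(knockdown)/response(control). Sodium-free buffer should abolish the rise.

I will include TPPO only if titration finds a dose that leaves basal readings unchanged, and then compare the glucose increment with and without it. Insulin needs its own assay, since secretion may change much less than sodium.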